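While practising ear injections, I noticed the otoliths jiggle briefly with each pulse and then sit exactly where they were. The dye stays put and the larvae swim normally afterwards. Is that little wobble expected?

Yes, that's expected. The otoliths are dense little stones tethered over the sensory patches, and each pulse moves the fluid around them enough to rock them. Returning to the same position, with the dye retained and normal swimming afterwards, is what you want from a clean injection. The wobble is also a handy sign that the tip is in the vesicle and the needle is flowing.

You'd only need to adjust things if you started seeing one of these:

- An otolith stays displaced or the ear balloons, which calls for lower pressure or a shorter pulse.
- Dye spreads into surrounding tissue or escapes along the needle, which usually means too much volume, too deep an entry or too wide a tip.

Keep the technique you have. Before moving on to real samples, measure a drop in mineral oil against a stage micrometer: about 1 nl is a usual ear dose and is roughly 125 microns across. Note the pressure and pulse length as your starting point, and recalibrate with each new needle.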